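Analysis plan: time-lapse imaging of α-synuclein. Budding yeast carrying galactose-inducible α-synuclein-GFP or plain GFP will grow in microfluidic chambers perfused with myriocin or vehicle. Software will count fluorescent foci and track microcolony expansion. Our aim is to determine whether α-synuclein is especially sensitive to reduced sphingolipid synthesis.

The natural first comparison is with plain GFP, but it overstates specificity. Blocking sphingolipid synthesis can make even harmless membrane-anchored GFP punctate and toxic while sparing soluble GFP. We will therefore add chambers expressing GFP ending in Ras2's last nine residues, matching vector, promoter and abundance. Untreated, it must reach the plasma membrane and leave growth normal. For each construct, we will divide treated by untreated growth and score foci separately. Only effects exceeding anchored GFP's will count as possibly specific. Shared effects will be reported as general mishandling of membrane-targeted proteins.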